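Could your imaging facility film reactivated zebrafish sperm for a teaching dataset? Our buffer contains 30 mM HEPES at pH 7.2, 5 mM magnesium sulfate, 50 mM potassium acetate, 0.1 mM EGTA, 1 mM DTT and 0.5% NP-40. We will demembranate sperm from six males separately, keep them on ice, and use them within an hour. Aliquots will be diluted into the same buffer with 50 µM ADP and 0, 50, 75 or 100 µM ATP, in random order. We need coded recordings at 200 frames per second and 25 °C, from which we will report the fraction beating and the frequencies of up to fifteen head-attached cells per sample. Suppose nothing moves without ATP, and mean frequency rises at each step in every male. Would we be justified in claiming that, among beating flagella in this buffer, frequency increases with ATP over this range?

The frequencies are only useful if the camera can follow the beat. Recording at 200 frames per second resolves frequencies below 100 Hz, and demembranated flagella at 100 µM ATP or less should beat at a few tens of hertz at most. That leaves several frames per cycle, so aliasing is unlikely to create or reverse a trend.

Dynein uses magnesium-bound ATP, and 5 mM magnesium is fifty times the highest ATP concentration. Most of the nucleotide will therefore be complexed at every step, while free magnesium changes by only about 2%. The small amount of EGTA barely affects this, and 30 mM HEPES will hold the pH against such additions. Dilute sperm should consume little of the ATP during a short recording, and some consumption would lower the true concentrations without reordering them.

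The ADP could act in two ways. It can influence dynein directly, and flagellar adenylate kinase can convert two ADP molecules into one ATP and one AMP. However, even complete conversion would supply only 25 µM ATP, and every sample starts with the same ADP. The motionless samples without added ATP show that neither this source nor carryover sustains beating alone. ADP might shift the absolute frequencies, which would matter for estimating a kinetic constant, but the claim concerns only a direction in this buffer.

Different ATP concentrations may recruit different flagella into motion, but the claim is confined to beating cells, and the fraction beating will be reported beside it. Random order keeps deterioration on ice from tracking concentration, and coding protects the measurements from expectation. Fifteen cells from one male are not independent replicates, yet a rise at both steps in all six separately prepared males is persuasive with the male as the unit.

On the supposed results, the claim is justified with high confidence for the head-attached, beating flagella measured between 50 and 100 µM added ATP. The filming can proceed as requested.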